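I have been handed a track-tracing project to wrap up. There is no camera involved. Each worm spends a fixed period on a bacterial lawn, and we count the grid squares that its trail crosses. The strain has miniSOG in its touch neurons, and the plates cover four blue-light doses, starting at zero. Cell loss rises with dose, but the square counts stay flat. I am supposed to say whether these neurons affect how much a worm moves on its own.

My first thought is that a flat curve means no role. But every point on it, including zero, comes from a carrier. Expressing miniSOG in these cells can hamper crawling in the dark, so the whole curve could be sitting at an impaired level. Extra doses would never show me that.

What I need most is a transgene-free reference. I will run background-matched noncarriers beside carriers at each dose, plus a mec-4 loss-of-function mutant to see whether square counts detect sluggishness at all. I will use hermaphrodites on lawns, away from vibration, since males or bare agar could mask the phenotype.

My first calculation will be zero-dose carriers minus zero-dose noncarriers, with a confidence interval allowing for plate and day. Other groups have had mixed results with this dark effect, so I have to measure it here.

If carriers already cover less ground, I will write "inconclusive" and request an independent line, because the insertion itself might be at fault. If they match noncarriers at every dose and only the mutant falls short, I can trust the flat curve.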